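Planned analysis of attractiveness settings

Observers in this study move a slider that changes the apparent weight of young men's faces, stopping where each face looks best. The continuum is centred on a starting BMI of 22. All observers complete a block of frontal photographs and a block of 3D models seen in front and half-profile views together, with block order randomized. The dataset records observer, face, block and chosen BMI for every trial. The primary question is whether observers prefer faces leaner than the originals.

The natural first analysis would average all trials and test the result against 22. We will not begin there, because the two presentations are likely to have different optima. Photographs tend to be slimmed, whereas two-view models end up roughly one and a half BMI units heavier, near the starting weight. A grand mean could suggest a general liking for leanness that belongs entirely to the photographs. Recruiting more observers would not fix this, as the choice of panel matters far less than the presentation.

For each observer we will calculate a photograph mean, P, and a model mean, M. Across observers, we will test P − 22, M − 22 and M − P against zero, giving confidence intervals for all three. We will claim a preference for slimming across formats only if both P and M fall reliably below 22.

Means close to the midpoint will prompt inspection of trial distributions to distinguish a real optimum from indifference. Because evidence for the expected gap is thin, our conclusions will use the measured gap, without declaring either format more true to life.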